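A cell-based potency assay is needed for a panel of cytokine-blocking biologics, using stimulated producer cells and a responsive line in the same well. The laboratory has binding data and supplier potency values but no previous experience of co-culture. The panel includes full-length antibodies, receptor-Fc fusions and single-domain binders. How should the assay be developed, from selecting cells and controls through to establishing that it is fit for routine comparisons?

Build the assay in stages: responder with recombinant cytokine, responder with producer supernatant, then co-culture. Report potency relative to one reference on every plate, using binding and supplier values only to choose starting ranges.

- Choose a responder that detects the cytokine but ignores the stimulus. For TNF, LPS-stimulated THP-1 cells with a TLR4-negative HEK293 NF-κB reporter are a reasonable start, provided you check for IL-1 responses. Bank mycoplasma-free cells and limit passages.
- In 96-well plates, start with 20,000 to 50,000 responders, producer ratios from 1:10 to 1:1, and readings at 6 and 24 hours. Titrate the stimulus, for example 0.1 to 100 ng/mL LPS, to give 50 to 80% of the maximal response, since excess cytokine masks potency differences.
- Add inhibitors 30 to 60 minutes before stimulation, using ten to twelve threefold dilutions from about 100 nM in triplicate. Compare molar concentrations and record valency.
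- Include unstimulated and stimulated co-cultures, each cell type alone with stimulus, irrelevant binders of each format, a saturating reference blocker and a viability readout. Check samples for endotoxin and aggregates.
- Allow for formats shifting differently, since cytokine secreted beside responders appears harder to neutralize than cytokine premixed with inhibitor. With CD64-positive producers such as THP-1, wild-type IgG1 can anchor at the source and stay near its premixed IC50, while Fc-silent or Fc-free binders may need roughly tenfold more, so extend their range if needed. This may not hold for every cytokine or fusion, or with competing human IgG. Report each molecule's shift from premixed supernatant, and test Fc contributions with receptor blockade or Fc-silent variants.
- Fit four-parameter curves and check parallelism before calculating relative potency. Where formats give different shapes, report IC50 and maximal inhibition separately.
- Qualify with reference samples at 50, 70, 100, 140 and 200% potency over at least six runs, varying days and operators. Reasonable initial targets are 80 to 120% recovery, between-run CV below 20% and Z′ above 0.5. Confirm that a stressed sample reads weaker.

Then fix the protocol, reserve serum and stimulus lots, and chart reference performance. If the strongest binders all give the same IC50, reduce producer numbers, because you are probably just titrating the cytokine.

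Supernatant transfer is better if co-culture remains variable or the media are incompatible. Primary producers from at least three donors are best kept for confirming leads.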